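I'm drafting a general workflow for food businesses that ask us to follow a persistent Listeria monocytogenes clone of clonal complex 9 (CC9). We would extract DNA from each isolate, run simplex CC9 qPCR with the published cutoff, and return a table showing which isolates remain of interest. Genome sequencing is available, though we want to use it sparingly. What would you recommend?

Accept only clear positives, and sequence unassigned isolates instead of excluding them. The CC9 assay detects lmo1118, which an isolate can lack while remaining CC9. Such isolates test negative and can make up roughly a tenth to a third of an affected clone. This variation is established in one persistent meat-plant clone, so for a client's clone, presume neither stability nor variation.

To keep sequencing modest, work in stages.

1. Test for CC9 in duplicate, using 5–15 ng of DNA per 10 μL reaction.

2. Set a local cutoff, initially Ct < 18. Signals from the wrong complex can meet the published Ct ≤ 25, and the tighter limit largely prevents these miscalls.

3. Take negative and intermediate isolates through assays for the other complexes known at that site.

4. Check those left with prs/plcA species qPCR.

5. Sequence the unidentified remainder, using multilocus sequence typing (MLST) for the complex and whole-genome MLST for relatedness.

In the client's table, list each CC9-negative isolate as a candidate until a clear positive or its genome assigns it elsewhere.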